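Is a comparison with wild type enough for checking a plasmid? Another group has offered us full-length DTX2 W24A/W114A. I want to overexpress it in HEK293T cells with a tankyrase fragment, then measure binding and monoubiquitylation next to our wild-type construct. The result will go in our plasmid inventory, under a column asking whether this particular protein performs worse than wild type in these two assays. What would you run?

The usual approach is to compare mutant with wild type, and its flaw appears when a failed mutant is taken to mean that the mutated domain is required. DTX2 is a case in point. In HEK293T cells, W24A/W114A does not induce modification of the tankyrase fragment, but overexpressed DTX2 with both WWE domains removed still binds and monoubiquitylates it. A claim about needing those domains would therefore call for a deletion that removes them alone.

Your inventory asks only whether this particular protein is impaired. The direct comparison answers that, and a deletion could not change the answer. Here is what I would do.

1. Sequence both plasmids, and confirm that they share the same backbone and tag.
2. Transfect wild type, W24A/W114A and empty vector in parallel, each with the tankyrase fragment and tagged ubiquitin. Use two or three ligase doses and keep total DNA constant.
3. Blot the soluble lysates for DTX2 and the fragment. Choose samples with similar amounts, so that poor expression is not mistaken for poor activity.
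4. Immunoprecipitate DTX2 through its tag and blot for tankyrase to measure binding.
5. From separate samples, pull down tagged ubiquitin and blot for tankyrase to measure modification. Include the inactive RING mutant C412A/C415A as a negative control.
6. Compare the signals above empty-vector background, and repeat with independent transfections.

Expect the mutant to bind less than wild type and to induce no modification. You do not need to know why it fails to record that it does. If your blots bear this out, enter it as "impaired relative to wild type for tankyrase binding and modification in HEK293T cells" and add the plasmid to the collection.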